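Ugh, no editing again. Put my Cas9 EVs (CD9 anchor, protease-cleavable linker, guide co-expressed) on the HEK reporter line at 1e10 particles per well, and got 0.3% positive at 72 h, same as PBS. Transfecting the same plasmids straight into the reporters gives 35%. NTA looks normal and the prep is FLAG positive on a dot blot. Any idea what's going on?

My best bet is failed endosomal escape, since you don't mention a fusogen. Your transfection shows that Cas9, guide and reporter work, but it bypasses delivery. In order, I'd consider these causes:

1. The EVs enter but stay trapped. Add VSV-G at about 10 to 20% of producer DNA and harvest at 48 hours.
2. Cas9 is tethered or barely loaded. A dot blot can't distinguish fusion, free Cas9 and tagged fragments, so run an anti-Cas9 Western on EVs and producer lysate. Free Cas9 runs near 160 kDa and the fusion about 25 kDa higher, plus linker. If it's uncut, check that the protease actually reaches the vesicles. If you use self-cleaving NS3 with an inhibitor, try producing without the drug, since cleavage may not resume after isolation. If it's cut in cells but absent from EVs, slow early cleavage and check that EVs then carry free Cas9.
3. Too little guide is packaged, because U6 transcripts stay largely nuclear while anchored Cas9 sits on membranes. Transfect reporters with guide alone a day before adding EVs. If that rescues editing, increase guide plasmid or recruit it through MS2.

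Run the Western on your existing prep first. Then compare fresh EVs with and without VSV-G at 1e9, 1e10 and 1e11 particles per well, with and without pretransfected guide. Treat preps with Benzonase so plasmid carryover doesn't fool you.

If that all stays flat, switch to Gag-based Cas9 virus-like particles, which are usually more potent.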